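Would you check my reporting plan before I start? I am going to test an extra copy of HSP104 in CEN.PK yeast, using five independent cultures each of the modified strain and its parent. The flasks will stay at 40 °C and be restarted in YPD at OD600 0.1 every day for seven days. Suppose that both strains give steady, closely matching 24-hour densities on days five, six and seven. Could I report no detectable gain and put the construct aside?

Yes, that would be the right reading. Matching densities are a poor basis for rejection when they come from just the first day or two after a move from 30 °C. CEN.PK-derived yeast carrying Kluyveromyces marxianus ERG1 in place of the native gene, for instance, only shows its density advantage in YPD at 40 °C from the third daily passage onward. Your comparison would come after seven passages in the heat, with growth already stable, so your schedule deals with that concern.

Analyse it in the ordinary way. Treat each independent culture as one replicate, plot the daily densities, and compare the strains at each passage with a two-sided Welch's t-test. For the final passage, give the difference between the means and its 95% confidence interval, so that readers can see how large a gain would be compatible with your data. Name the strain background, medium and temperature in the conclusion.

If the readings turn out as you suppose, report no detectable gain in 24-hour density after seven daily passages at 40 °C, and turn to your next candidate.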